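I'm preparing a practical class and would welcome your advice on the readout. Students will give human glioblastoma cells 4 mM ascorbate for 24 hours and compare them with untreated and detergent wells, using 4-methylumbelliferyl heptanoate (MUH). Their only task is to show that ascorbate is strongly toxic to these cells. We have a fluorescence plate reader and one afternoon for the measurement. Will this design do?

The signal appears when cellular esterases release a fluorescent product from MUH, so it collapses when nearly all the cells are killed. Trouble arises with the moderate effect of dehydroascorbic acid, ascorbate's oxidized form. At 4 mM, it leaves MUH almost flat in glioblastoma cells even though attached protein falls, and those wells need sulforhodamine B staining afterward.

Your class is looking only for the strong toxicity of ascorbate itself. MUH detects that in these cells, in agreement with both protein staining and cell counts, so your design is adequate.

Have the students wash the wells with phosphate-buffered saline and add MUH at 100 µg/mL in medium containing neither serum nor phenol red. After an hour at 37 °C, they should measure emission at 460 nm and express the treated wells as a percentage of the untreated ones. A steep fall answers the question you have set them.

There is no need to spend the afternoon fixing and staining plates. Run the practical with MUH alone.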